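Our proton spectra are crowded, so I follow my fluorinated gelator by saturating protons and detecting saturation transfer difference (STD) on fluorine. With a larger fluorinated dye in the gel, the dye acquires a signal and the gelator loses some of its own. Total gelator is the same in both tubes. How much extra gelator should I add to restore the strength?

Self-assembled fibres have no set number of sites, so reduced gelator STD on any nucleus can accompany stronger, weaker or unaltered gels. Your dye may be joining them despite its bulk and exchange.

Before adding anything, measure dissolved gelator in both tubes using fully relaxed spectra and a coaxial standard. Calculate the solid fraction as 1 − dissolved/total. Then seek rigid dye by carbon-13 cross-polarisation magic angle spinning on wet gel. Broad dye peaks with increased solid gelator suggest possible reinforcement, while increased dissolved gelator suggests weakening. Reformulate only if rheology confirms a loss.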